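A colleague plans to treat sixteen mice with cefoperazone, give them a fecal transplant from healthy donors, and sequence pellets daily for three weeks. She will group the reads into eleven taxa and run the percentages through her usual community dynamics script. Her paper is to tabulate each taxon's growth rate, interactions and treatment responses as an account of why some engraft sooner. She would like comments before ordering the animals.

Most people would begin with a log-ratio Lotka-Volterra fit and read off every coefficient. That treats total load as fixed, which is implausible in a gut being emptied and refilled. With wide load variation, growth rates can lose essentially all agreement with an absolute-abundance fit. Interactions survive reasonably well, and perturbation effects best. Only one antibiotic-treated mouse dataset underlies the growth-rate warning. The broken load assumption is the probable cause, though sparse data could contribute, and these steps help either way.

1. Above all, weigh the pellets and measure total load, for example by 16S qPCR. Divide each load by the overall mean and compute the variance of the results.

2. Choose a reference taxon that is present throughout and has the steadiest log relative abundance. Do not expect a better reference to repair growth rates, because in simulations the choice hardly alters the accuracy of relative parameters.

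3. Fit the log-ratio model, then an absolute model using proportions times scaled load. Use ridge for both, since elastic net may remove different coefficients from each.

4. Refit, leaving out mice in turn and varying the growth and interaction penalties. Because proportions sum to one, the penalty decides how change is split between those terms. Set aside anything that changes sign or rank.

5. Subtract the reference taxon's parameters from the others in the absolute fit. Correlate the fits separately for growth, interactions and perturbations. Agreement establishes consistency only.

6. Re-express treatment effects against the taxon steadiest during treatment. This may recover the signs of strong absolute effects and miss weak ones. It has been tried on just one network, so confirm signs against the absolute fit.

The plan should proceed with load measurement added. She should tabulate only stable parameter classes that agree between fits and, as a working rule, withhold log-ratio growth rates if the variance is around 1 or higher.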